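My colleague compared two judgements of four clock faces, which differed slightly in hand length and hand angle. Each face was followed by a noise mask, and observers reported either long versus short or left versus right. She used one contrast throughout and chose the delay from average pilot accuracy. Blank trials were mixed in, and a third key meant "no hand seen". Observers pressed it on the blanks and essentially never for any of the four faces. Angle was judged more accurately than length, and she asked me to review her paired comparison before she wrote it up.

Her comparison can go ahead as planned.

A shared mask can mislead when it makes some items disappear more often than others, and those items share an answer in just one task. Seeing nothing then points to that answer, which raises accuracy without any better processing. In that case, each item's detection needs measuring and equalising before the tasks are compared.

Here, the third key settles the matter. At the delay she actually used, observers saw the hand on every face and correctly rejected the blanks. Their mistakes were confusions between hands they had seen. The gain from guessing on unseen trials is (c − 0.5)(b − a)/2, where c is the guessing preference and a and b are the probabilities of seeing the two categories. With both probabilities essentially 1, the gain is essentially zero whatever the preference.

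She should keep her settings, calculate each observer's accuracy difference, and report the mean with its confidence interval. The conclusion applies to the particular length and angle differences she chose. No further detection pilot is needed.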